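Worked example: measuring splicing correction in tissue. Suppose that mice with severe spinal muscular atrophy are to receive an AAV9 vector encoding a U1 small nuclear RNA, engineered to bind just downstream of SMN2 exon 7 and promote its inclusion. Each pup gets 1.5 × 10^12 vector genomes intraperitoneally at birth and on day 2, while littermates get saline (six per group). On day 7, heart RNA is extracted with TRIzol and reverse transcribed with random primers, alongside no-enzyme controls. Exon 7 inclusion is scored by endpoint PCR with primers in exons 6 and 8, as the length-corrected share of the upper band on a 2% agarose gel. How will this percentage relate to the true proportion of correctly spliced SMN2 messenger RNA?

I first ask whether everything in the upper band is correctly spliced. A U1 bound downstream could encourage use of the cryptic donor 23 nucleotides into intron 7, and that product might merge with the normal band on 2% agarose. It would need to be a substantial share to matter, however. The natural donor is intact, and such U1s mainly promote its use, so I expect little cryptic product. Even a 5% share of the upper band would turn a measured 60% into a true 57%. Retained intron 7 would add over 400 nucleotides and run separately, so it would not masquerade as correction.

I also consider amplification bias. The skipped product is 54 bases shorter and may amplify slightly better, while late cycles can generate heteroduplexes. However, both products share primers, and the length correction handles their unequal staining. With moderate cycling and human-specific primers, I would expect an error of roughly a few points.

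The percentage should therefore approximate the true proportion of correctly spliced SMN2 messenger RNA in the whole heart, perhaps slightly underestimating it, and should reliably show a substantial increase over saline. Sequencing the upper band would be a simple confirmation of the junction.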